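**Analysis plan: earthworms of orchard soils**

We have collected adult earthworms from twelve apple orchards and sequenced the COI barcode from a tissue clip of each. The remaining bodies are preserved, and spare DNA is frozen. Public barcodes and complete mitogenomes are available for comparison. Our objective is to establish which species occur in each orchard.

Verify every reference over the amplified region before accepting its name. A misnamed record, even a whole mitogenome, can match perfectly and pass any similarity filter, with no rival hit if the true species is unrepresented.

We will therefore compile a regional checklist with synonyms, flag species lacking COI, and obtain several independent voucher sequences per species, sequencing identified adults where needed. References and queries will be trimmed to the amplicon, aligned and placed in a bootstrapped maximum-likelihood tree.

Records that group with another species or far from their own will be withheld pending verification. Cutoffs will come from the gap between within-species and between-species distances among verified records, calculated as mismatches divided by sites compared. Each query must also be close to other records carrying its best hit's name.

Final names will require agreement with morphology and 16S. Other worms will remain provisional and be retained. Because divergent earthworm lineages may be real, withheld records will not automatically be declared errors. Known specimens kept out of the library will test its assignments.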